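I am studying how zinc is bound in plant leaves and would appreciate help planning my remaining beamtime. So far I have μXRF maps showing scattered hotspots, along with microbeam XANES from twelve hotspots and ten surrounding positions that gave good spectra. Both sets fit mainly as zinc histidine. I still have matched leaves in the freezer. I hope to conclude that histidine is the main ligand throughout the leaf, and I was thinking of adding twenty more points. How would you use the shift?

Spend it first on bulk XANES. Your surrounding positions may have given good spectra because they are moderately enriched, in which case their resemblance to hotspots tells you nothing about dilute tissue. That tissue can hold most of the zinc, bound to another ligand. Twenty similar points would miss it too.

1. Measure the matched leaves frozen, preferably intact under a broad beam. Grinding fresh or thawed leaves can mix zinc with vacuolar acids. Base your whole-leaf conclusion on this spectrum.

2. Place all your existing points on the map's intensity histogram, allowing for thickness, and label them high, moderate or low by their counts. If the low range is empty, reach it by counting longer, widening the beam or summing weak spectra.

3. On a representative map, divide the background-subtracted counts of all pixels in your sampled intensity range by the total. Call this w. For a histidine fraction f in that range, f_bulk = w × f + (1 − w) × f_rest, where f_rest is the fraction elsewhere. If w were 0.3 and f were 0.8, your points alone would allow anything from 24% to 94% histidine.

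4. Fit bulk and microbeam spectra with identical standards and calibration. Histidine gives an edge about 1 eV below malate and a lower, broader white line. Check with EXAFS, expecting Zn–O/N distances near 1.96–2.03 Å for tetrahedral and 2.06–2.12 Å for octahedral zinc. Fitted malate may also be citrate or hydrated zinc.

5. Try to reproduce the bulk spectrum as a mixture of your point spectra. Failure suggests a missed pool or a preparation artifact.

Evidence on how large this bias gets is thin, and preparation may contribute, so handle both sets of leaves identically. If you cannot get bulk data, report the measured locations with their loading and leave whole-leaf speciation undetermined.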